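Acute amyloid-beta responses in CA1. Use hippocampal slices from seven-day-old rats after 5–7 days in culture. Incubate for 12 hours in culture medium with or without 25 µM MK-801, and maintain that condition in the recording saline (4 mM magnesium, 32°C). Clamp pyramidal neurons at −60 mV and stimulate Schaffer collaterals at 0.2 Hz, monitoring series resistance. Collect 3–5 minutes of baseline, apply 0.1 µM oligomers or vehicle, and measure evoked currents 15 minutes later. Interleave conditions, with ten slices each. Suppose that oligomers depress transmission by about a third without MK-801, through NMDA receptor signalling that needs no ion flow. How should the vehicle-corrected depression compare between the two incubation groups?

MK-801 lodges in the NMDA receptor pore. It stops ion flow but leaves glutamate free to bind and change the receptor's conformation, so signalling that needs no current should survive it. The response at −60 mV in 4 mM magnesium is carried almost entirely by AMPA receptors, so the drug will also leave the measured current largely intact.

MK-801 can only enter channels that open, which raises the question of whether an unstimulated incubation leaves some receptors conducting. For that to matter, a substantial share of synaptic receptors would have to stay shut for 12 hours and then pass appreciable current during the recording. Neither is likely. Cultured hippocampal slices fire and release glutamate spontaneously, giving the channels many opportunities to open, and 25 µM is far above the concentration needed for block. The drug remains in the saline, so a receptor that escaped would be blocked as it began to be used, while magnesium at this voltage already suppresses most of its current. The pretreatment should therefore give an essentially complete block, and residual flux is not a credible explanation for a full-sized depression.

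Normalise each cell's current at 15 minutes to its own baseline, then compare oligomer with vehicle within each incubation group. This accounts for recording drift and for any difference in starting synaptic strength after the overnight blockade. Compare the two corrected effects directly, with a confidence interval on their difference, since ten slices per condition will leave some scatter.

The vehicle-corrected depression should be about the same in both groups. With or without MK-801, oligomers should reduce evoked currents by roughly a third, to about 67% of the matched vehicle value.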